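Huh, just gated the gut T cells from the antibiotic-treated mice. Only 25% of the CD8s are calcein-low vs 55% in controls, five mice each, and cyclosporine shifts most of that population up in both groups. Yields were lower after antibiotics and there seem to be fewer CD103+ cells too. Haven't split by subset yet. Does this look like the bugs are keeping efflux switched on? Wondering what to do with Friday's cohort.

Possibly, but my first bet is that you've lost the cells that efflux. CD103+ resident CD8s tend to have high P-gp activity, so having fewer of them would shrink the calcein-low fraction without any cell switching its pump off. The lower yields fit that, and the cyclosporine shift supports efflux in both groups without explaining the difference.

Split the existing files by CD103 before changing Friday's plan. For each mouse and subset, calculate the ratio of median calcein with cyclosporine to that without. Similar ratios between groups with fewer CD103+ cells point to composition, while a lower ratio within CD103+ cells supports reduced activity per cell. You may see both. As a rough check, if only CD103+ cells effluxed, their share would need to fall by more than half to explain 55% dropping to 25%.

On Friday, keep the antibiotic regimen the same and add CD69, CD8α, CD8β, TCRβ and TCRγδ alongside CD103 and a viability dye, because the CD103+ gate itself mixes populations with different dependence on microbes. Keep epithelial and lamina propria fractions separate, and use counting beads to distinguish lost resident cells from dilution by others. Alternate groups during processing, matching gut segment, digestion time and cell concentration during loading, since a poor prep can reduce both yield and efflux. Include paired tubes with about 1 µM tariquidar or 100 nM elacridar, as cyclosporine is less selective. Use several cages per group if you can, and freeze feces to confirm depletion by 16S qPCR.

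If the difference survives within matched subsets, sort them for Abcb1a and Abcb1b qPCR, then test whether recolonization restores efflux. Germ-free mice would help exclude a direct antibiotic effect. If it disappears, follow up how the microbiota maintain the resident population.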